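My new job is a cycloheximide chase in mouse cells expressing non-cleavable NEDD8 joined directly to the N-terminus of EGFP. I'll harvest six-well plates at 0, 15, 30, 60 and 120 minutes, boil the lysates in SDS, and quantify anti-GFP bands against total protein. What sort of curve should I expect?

The tag sits hard against another domain, an arrangement that can weaken its glow and make light a poor measure of amount. This very fusion is nearly dark in mammalian cells, probably from faulty folding or maturation, so flow cytometry misses most of its accumulation unless a spacer separates the domains.

That error needs a measurement that relies on the tag shining, though. Mine relies on an antibody binding denatured protein, and dark molecules count as well as bright ones.

I'll use the construct as it is. I expect a band near 36 kDa that halves in roughly half an hour, with the exact rate depending on our line. The time points bracket that nicely, so I'll keep exposures linear, normalise to time zero and fit the decay.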